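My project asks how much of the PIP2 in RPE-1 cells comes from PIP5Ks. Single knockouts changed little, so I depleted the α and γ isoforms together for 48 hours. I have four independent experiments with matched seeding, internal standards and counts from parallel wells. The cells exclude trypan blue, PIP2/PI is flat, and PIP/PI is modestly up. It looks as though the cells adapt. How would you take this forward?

Start by plotting PI divided only by its internal standard, pairing depleted and control cultures from each experiment. Everything else depends on this, because removing both isoforms can reduce PI while cells remain viable. How often, how much and why are not established.

1. Decide whether PI is usable. Use your counts to judge whether any decrease reflects fewer cells, and calculate a confidence interval for the change. A nonsignificant difference is insufficient. The interval must exclude a shift that would change your answer. If it does, retain the ratios for their precision.

2. If it does not, stop treating them as amounts. The true PIP2 fold change equals the PIP2/PI fold change multiplied by the fold change in PI per cell. Were PI at 0.75 of control, your flat ratio would mean a quarter of the PIP2 was gone, and constant PIP would look a third higher. Recalculate every lipid against its standard and cell count.

3. Find out what those values can resolve. For 80% power, replicates per group are about 16 × (CV/d)², where CV is the control coefficient of variation and d is the fractional change. With both at 0.2, you would need 16, far beyond your four. Protein or other phospholipids may do no better. Report an unresolved change as undetermined.

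4. Put the question to an acute experiment. Apply a range of pan-PIP5K inhibitor doses for about 30 minutes. Cells may require micromolar concentrations even when purified enzyme responds to nanomolar ones. Inspect PI at every dose, especially as solubility runs out. Falling PIP2 and rising PIP over stable PI would support a PIP5K contribution. Confirm with another inhibitor, though a close relative may share its off-target effects.

5. Return to adaptation only if PIP2 abundance proves maintained. Then blot the remaining isoforms, including in your single knockouts, since depleting α can raise γ.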